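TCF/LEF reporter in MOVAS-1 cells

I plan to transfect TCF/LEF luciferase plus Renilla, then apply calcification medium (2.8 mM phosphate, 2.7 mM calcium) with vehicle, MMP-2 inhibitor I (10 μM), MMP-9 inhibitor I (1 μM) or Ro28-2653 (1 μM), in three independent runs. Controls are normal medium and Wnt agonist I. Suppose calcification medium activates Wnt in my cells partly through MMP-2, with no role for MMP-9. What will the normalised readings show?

Calcification medium should raise the firefly/Renilla ratio above normal medium, as should Wnt agonist I. MMP-2 inhibitor I and Ro28-2653 should each reduce that rise partway, while MMP-9 inhibitor I should leave it near the vehicle level.

Ro28-2653 inhibits both gelatinases, but MMP-9 contributes nothing here, so it should resemble MMP-2 inhibition alone. The MMP-2-independent share of activation keeps both readings above baseline.

Could the inhibitors suppress Wnt signalling or the reporter directly? Renilla corrects for general losses of expression or viability, and two chemically unrelated compounds are unlikely to share a more specific off-target action. Their matching partial reductions would therefore reasonably point to MMP-2.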